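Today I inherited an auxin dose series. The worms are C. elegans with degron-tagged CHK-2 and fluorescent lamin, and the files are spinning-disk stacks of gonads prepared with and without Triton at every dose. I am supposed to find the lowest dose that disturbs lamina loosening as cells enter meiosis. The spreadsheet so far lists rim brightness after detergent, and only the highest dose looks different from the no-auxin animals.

Reading the answer off that spreadsheet could put the dose too high. Partial depletion might leave enough phosphorylation for Triton to remove lamin while already preventing its normal drift into the nucleoplasm. I need the detergent-free stacks as a main measurement at every dose.

I'll take each nucleus's equatorial slice, since projecting would contaminate the interior with rim light, and confirm that the interior is above background. Mean intensities give me Q = (rim − background)/(interior − background). For each gonad, D is the average transition-zone Q divided by the average mitotic Q. Where depletion abolishes the crescents, I'll need an independent marker of meiotic entry.

Then I'll compare D at each dose against no auxin, treating gonads as replicates and checking from their spread whether I need more. D climbing toward 1 despite ordinary extraction means partial impairment, and added resistance means strong impairment.

The evidence that D is more sensitive is slim, with no cutoff, so I'll first check that undepleted animals fall below 1 and full depletion raises it.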